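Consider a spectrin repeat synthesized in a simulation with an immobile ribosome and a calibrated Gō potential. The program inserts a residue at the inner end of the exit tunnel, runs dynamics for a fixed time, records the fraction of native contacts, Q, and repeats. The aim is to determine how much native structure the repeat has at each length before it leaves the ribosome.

The usual approach compares the insertion interval τ only with folding time and concludes that shortening τ can at worst lower Q. This omits the motion needed to clear the insertion site.

Suppose the chain must diffuse a distance d to accommodate a residue, with effective diffusion coefficient D. Clearance takes roughly d²/(2D). If τ is much shorter, insertions precede clearance and the local density should rise. Because contacts are scored by distance, greater density can raise Q. Nothing in this reasoning requires the protein to fold before release.

It follows that τ must accommodate both processes. For folding, start from τ = real time per residue × (simulated refolding time / experimental refolding time). For transport, measure escape time after release and regard a much smaller τ as suspect.

Neither estimate guarantees convergence. Calculate ΔQ(n) = mean Q(n, τ) − mean Q(n, 10τ) at each length n, using 30 to 50 independent trajectories per setting. Choose the smallest τ for which ΔQ is indistinguishable from zero, and slow down if it is positive. The density explanation remains lightly tested, so check it by counting tunnel residues at equal length.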